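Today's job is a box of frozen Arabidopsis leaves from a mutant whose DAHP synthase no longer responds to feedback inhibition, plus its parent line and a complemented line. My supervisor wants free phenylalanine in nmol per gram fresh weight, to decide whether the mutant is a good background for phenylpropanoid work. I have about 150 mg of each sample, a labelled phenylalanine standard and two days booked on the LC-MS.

The obvious plan is a methanol, chloroform and water extraction, trusting the labelled standard to correct any errors. But that standard only corrects losses. This mutant probably stores arogenate, about half of which would become phenylalanine without buffering, inflating the mutant's value as much as severalfold while barely affecting the parent's.

I will extract 30–40 mg in 400 µL of 2:1 methanol:chloroform for an hour on ice and spin it down. The crucial change is to partition each 175 µL with 75 µL of chloroform and 135 µL of cold 1% 2-amino-2-methyl-1-propanol at pH 10. After freeze-drying the top layer, I will keep it alkaline in 100 µL of 80% methanol with 1 mM NaOH.

Arogenate makes phenylalanine ions in the instrument too, so I will resolve the two by zwitterionic HILIC and identify phenylalanine by retention time. Fragmentation cannot distinguish the peaks.

Since I do not know this mutant's arogenate pool, I will also process an aliquot with water and no NaOH. If phenylalanine rises and arogenate falls, conversion is responsible.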